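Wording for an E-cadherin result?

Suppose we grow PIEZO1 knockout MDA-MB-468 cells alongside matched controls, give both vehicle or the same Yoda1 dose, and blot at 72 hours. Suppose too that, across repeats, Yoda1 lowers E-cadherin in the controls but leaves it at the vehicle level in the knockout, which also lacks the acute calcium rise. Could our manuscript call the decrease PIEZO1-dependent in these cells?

Yes. Trouble arises when a lost calcium response is used to vouch for a later effect. Pooled knockout MDA-MB-468 cells can lose that response while their vimentin and E-cadherin changes are only partly reversed. Results vary from lab to lab, which is why you check the endpoint in your own cells.

Your design does exactly that, comparing E-cadherin itself in both populations at the same dose and time. Slow Yoda1 effects often disappear with the channel. Write that the 72-hour decrease is PIEZO1-dependent in your cells under those conditions.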